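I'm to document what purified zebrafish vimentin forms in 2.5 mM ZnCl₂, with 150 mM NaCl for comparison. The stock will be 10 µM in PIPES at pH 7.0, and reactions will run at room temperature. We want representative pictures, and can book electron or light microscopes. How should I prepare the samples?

Some preparations keep only what clings to a surface, so any product that stays in the liquid is undercounted. Cells digesting a fluorescent version of the lipid sulfatide release most of the products into their medium, and discarding it makes digestion look slow.

Blotting a grid could likewise discard my answer and make zinc seem ineffective. Hamster vimentin forms thick zinc bundles that fixed grids largely miss, probably through poor retention. Fish protein may do the same.

I'll therefore mix 5 µL of stock with 5 µL of 5 mM ZnCl₂ on glass, cover for 15 minutes, and image unwashed by differential interference contrast, then repeat with labelled protein for fluorescence. NaCl filaments still need grids. I'll also stain one zinc sample: plentiful fibres on glass with little on that grid would support my suspicion.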